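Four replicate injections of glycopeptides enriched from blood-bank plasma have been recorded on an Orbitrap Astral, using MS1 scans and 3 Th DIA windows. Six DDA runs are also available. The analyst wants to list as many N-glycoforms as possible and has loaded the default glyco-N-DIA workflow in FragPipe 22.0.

Library matching finds only exported entries. This workflow exports only UniMod-listed glycans, so nearly half the identifications can disappear, and additional runs or candidate glycans cannot restore them.

However, a 3 Th window usually isolates one glycopeptide, whose mass and charge MS1 records. Therefore, search the DIA spectra directly in Byonic with MS1-derived precursors, keeping repeat detections at a 1% false discovery rate. Expect far fewer from DIA-Umpire and almost none from MSFragger treating DIA as DDA. Evidence is limited, so verify key glycans through their Y ions.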